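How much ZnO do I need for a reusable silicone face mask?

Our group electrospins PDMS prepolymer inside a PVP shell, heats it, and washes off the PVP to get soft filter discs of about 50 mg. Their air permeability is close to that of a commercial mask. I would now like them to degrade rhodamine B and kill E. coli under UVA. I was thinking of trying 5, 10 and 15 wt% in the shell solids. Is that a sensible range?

Loading the shell is the common choice, but anywhere in that range you risk a film nobody could breathe through. The fibers can look excellent while PVP supports them, then merge when it dissolves. Most of the ZnO washes away too, leaving roughly 1 wt%.

Change when you add it. Make your usual plain discs, with a full 24-hour cure at 100 °C followed by three ethanol rinses. Only then put each disc, on its mesh, into 20 mL of isopropanol holding 2–7 mg ZnO. That supplies 4–14% of its mass. Shine 365 nm light on it at 5 mW/cm² for two hours to bind the particles, rinse, and let it dry. Expect something like half to stay on at the upper end, which you may need for useful activity.

Before any dye or bacterial work, look for about 80–180 L/(m²·s) at 100 Pa in finished discs and several untreated ones. Airtight samples can pass both activity assays. Check particle capture as well, since the alcohol baths drain electrostatic charge.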